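Counting touching sister astrocytes is meant to reveal recent division in mouse cortex. But I read that pairs stay common after division has nearly stopped, because older sisters separate slowly and some probably never do.

Abdominal macrophage counts can mislead too. Mice whose cells migrate poorly may have normal numbers, possibly because both entry and exit slow. Each tally depends on how long things linger.

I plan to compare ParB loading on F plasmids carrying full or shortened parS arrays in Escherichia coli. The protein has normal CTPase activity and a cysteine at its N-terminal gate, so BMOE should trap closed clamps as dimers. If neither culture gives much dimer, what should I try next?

I too would be counting temporary residents, whose numbers dwindle when departure is quick. Here departure means reopening, so I could miss abundant bound protein.

That is only a suspicion for F. In Bacillus subtilis cells, though, ParB(T22C) hardly cross-links with all parS sites present, probably because hydrolysis leaves much bound protein open. The hydrolysis mutant E78Q closes largely without parS, overstating loading much as lingering sisters overstate division.

So I will keep the active enzyme and turn to ChIP-qPCR with antiserum. I will measure recovery relative to input beside each array, along its flanks and at a distant locus, using a plasmid without parS as baseline. Enrichment despite faint dimers would show that cross-linking misses bound ParB.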